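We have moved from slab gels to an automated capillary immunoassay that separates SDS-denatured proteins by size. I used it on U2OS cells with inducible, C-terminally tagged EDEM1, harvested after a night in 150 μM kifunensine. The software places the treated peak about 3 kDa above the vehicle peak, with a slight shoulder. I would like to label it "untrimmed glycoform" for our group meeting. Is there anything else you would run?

Yes, run a deglycosylated pair before choosing that label. A capillary reports mobility and cannot tell which part of a molecule grew. At 162 Da per mannose, five glycans could supply your 3 kDa. So could a signal sequence of 20–40 residues, and EDEM1 is slow to lose that segment. Overnight kifunensine can leave EDEM1 migrating more slowly even when its N-glycans are gone. The evidence is qualitative and limited to overexpressed protein, so test your own material.

1. Denature both lysates and divide each into a PNGase F digest and a mock digest.
2. Load all four in the same run. Check that extra enzyme or time moves the digested peaks no further.
3. Calculate treated minus vehicle apparent mass for each pair, using replicate capillaries to judge precision.
4. Take the mock difference minus the digested difference as the approximate glycan share.

If the digested peaks coincide, a glycoform label is justified. If they remain separate, write "slower-migrating EDEM1, not explained by mannose alone." Signal retention would then be a candidate needing direct confirmation, such as N-terminal mass spectrometry.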